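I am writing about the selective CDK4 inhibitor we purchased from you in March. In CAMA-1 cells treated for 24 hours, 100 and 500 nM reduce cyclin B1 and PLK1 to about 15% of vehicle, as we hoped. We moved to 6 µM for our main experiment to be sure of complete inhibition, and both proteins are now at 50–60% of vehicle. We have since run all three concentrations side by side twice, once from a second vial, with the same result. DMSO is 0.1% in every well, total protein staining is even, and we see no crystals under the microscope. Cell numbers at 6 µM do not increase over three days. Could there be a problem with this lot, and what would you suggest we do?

A faulty lot is unlikely, since the compound works well at 100 and 500 nM and a second vial behaves identically. Most likely, 6 µM is high enough to inhibit other kinases, such as CDK2 or CDK1, as even several-hundred-fold selectivity can run out at micromolar doses. Cells then stall in S or G2/M, where cyclin B1 and PLK1 are abundant, instead of reaching G1 and losing both proteins. That would also explain your flat cell counts.

I suggest running your main experiment at 500 nM, or 100 nM if it suppresses proliferation equally well. The remaining 15% signal may simply reflect cells that have yet to arrest, so check whether it falls by 48 hours.

To confirm the cause, compare vehicle, 0.1, 0.5, 2 and 6 µM at 24 hours by flow cytometry, using a DNA stain and a one-hour EdU pulse, and blot for phospho-Rb (Ser807/811) and total Rb. I would expect G1 arrest at the low doses and more S or 4N cells, with little EdU uptake, at 6 µM. If phospho-Rb and EdU uptake both rebound, cells may be cycling and dying at similar rates, so include a viability dye. Palbociclib at 500 nM is a useful reference. Include an Rb-deficient line such as MDA-MB-468 if you can. CDK4 inhibition needs Rb to arrest cells, so slowed growth there points to another target, though it won't tell you which.

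Please avoid attributing existing 6 µM results to CDK4 alone. If the lower doses also stop working, send us the lot number and blots so we can investigate.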